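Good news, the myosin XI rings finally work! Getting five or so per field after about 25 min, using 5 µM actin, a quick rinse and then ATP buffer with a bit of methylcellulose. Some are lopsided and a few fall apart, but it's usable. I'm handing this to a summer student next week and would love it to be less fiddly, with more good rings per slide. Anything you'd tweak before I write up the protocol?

Five per field is a working assay, but I'd try less actin. Rings form best at moderate density, and crowding seems to hold filaments in streams along the filling direction, making rings late and scarce. Write up today's version as the fallback, then spend an afternoon on these, one at a time.

1. Compare 1.5, 2.5 and 5 µM actin with the rinse fixed. Aim for roughly 15 filaments/µm², though your optimum may differ. To check, count a trace of labelled filaments and divide by the area and labelled fraction. Keep filament age and pipetting consistent, because both affect length.
2. Standardise the rinse and keep it ATP-free. It must clear unbound actin and is probably the step that varies most between people. Measure what you do now, then specify it, for example two chamber volumes over 20 seconds.
3. Put a number on the methylcellulose, including its viscosity grade, and try half that amount and none. It holds filaments near the surface, but too much bundles them and destabilises rings, so stay below 0.5%. Dispense the stock by weight, as it pipettes badly.
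4. Seal the chamber and look at 10, 25 and 40 minutes. With a fast myosin and the right density, rings can mature in about ten, though some early ones normally dissolve. If gliding slows, add ATP regeneration. If rings break only where you image, reduce the light and use fresh oxygen scavenger.

Keep a change only if it wins on two separate days, counting rings that persist for five minutes in five preset fields. Give the student single-use myosin aliquots and an example movie, and have them run their first slide alongside yours.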